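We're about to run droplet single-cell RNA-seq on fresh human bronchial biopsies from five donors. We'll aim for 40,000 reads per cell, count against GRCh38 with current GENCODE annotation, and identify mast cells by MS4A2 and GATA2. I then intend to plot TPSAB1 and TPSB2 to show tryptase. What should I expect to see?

Looking up a marker by symbol works only if the reference has put that symbol on the right gene. Otherwise its signal turns up under an unrelated name. Horse tryptase, for instance, appears to be listed as RET in EquCab3.0, and has to be recognised from its encoded protein.

That failure requires a misnamed locus. Your cells are human, and the tryptase genes in your reference are well characterised, manually curated and correctly named.

Expect strong tryptase expression concentrated in the cluster marked by MS4A2 and GATA2. Plot TPSAB1 and TPSB2 as you intend, and label the panels with those symbols.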